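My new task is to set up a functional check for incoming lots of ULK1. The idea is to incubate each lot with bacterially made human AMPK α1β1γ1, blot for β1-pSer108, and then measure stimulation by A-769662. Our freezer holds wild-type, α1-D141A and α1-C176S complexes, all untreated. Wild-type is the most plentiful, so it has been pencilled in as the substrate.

Wild-type would give me a high blank, since it autophosphorylates about half or more of its Ser108 in bacteria. D141A avoids that but cannot report activation. C176S should start unphosphorylated and remain activatable, saving me a phosphatase step. That is thinly documented, so I will blot our stock first.

I will try C176S with ULK1 and MgATP for 30 minutes, verify pSer108 without pThr172, and measure activation by 20 μM A-769662 against a no-ULK1 sample. I also need an S108A control, because ULK1 modifies other AMPK sites.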